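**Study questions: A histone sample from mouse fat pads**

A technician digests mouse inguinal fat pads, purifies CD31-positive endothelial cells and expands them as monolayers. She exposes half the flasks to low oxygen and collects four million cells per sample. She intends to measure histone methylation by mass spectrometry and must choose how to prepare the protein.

**1. Which step matters most for a clean extract?**

She should separate nuclei from cytoplasm before adding acid, as usual. She can swell the cells for 30 minutes in cold hypotonic buffer with inhibitors, Dounce them and pellet the nuclei for 10 minutes at 10,000 × g.

**2. When would that be a poor choice, and does this apply here?**

It serves mature white adipocytes badly. They contain little besides fat, and recovering their nuclei can waste over half the histone, so they go whole into 0.33 M H₂SO₄ before the oil is taken off. Her cells are endothelial. Despite their tissue of origin, they lack the giant droplet, and fractionation usefully removes their cytoplasmic proteins.

**3. How does she finish?**

She mixes the nuclei with 400 µL of 0.2 M H₂SO₄ for 2 hours at 4°C and spins for 10 minutes at 16,000 × g. She then precipitates the dissolved histones with 25% trichloroacetic acid, washes them in acetone and inspects them by SDS-PAGE.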